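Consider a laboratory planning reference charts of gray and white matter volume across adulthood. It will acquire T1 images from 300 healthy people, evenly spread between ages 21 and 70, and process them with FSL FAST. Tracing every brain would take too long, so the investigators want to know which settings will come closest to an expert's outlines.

A tissue map arises from a model that classifies each voxel by its brightness and its neighbors, optionally guided by priors, which give each tissue's probability at each location. The standard MNI priors seem a natural starting point, yet initializing FAST with them yields worse overlap with expert outlines than omitting priors. Averages of those segmentations carry part of the error forward.

Good priors therefore begin with an unguided segmentation. Each extracted, bias-corrected brain is segmented without priors, and the sample is divided into decades. Each decade's scans are aligned rigidly and averaged, and this template is refined by nonlinear registration and averaging until stable. The partial volume maps are then warped to it and averaged. Finally, each brain is resegmented using its own decade's registered maps (`-A`), their transform (`-a`) and the option that retains them in the final classification (`-P`). Without that option, age matching gives no clear benefit.

Both tissues come out better than under MNI initialization, although only gray matter clearly improves on the unguided pass. Since these charts include gray matter, the laboratory should run both passes.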